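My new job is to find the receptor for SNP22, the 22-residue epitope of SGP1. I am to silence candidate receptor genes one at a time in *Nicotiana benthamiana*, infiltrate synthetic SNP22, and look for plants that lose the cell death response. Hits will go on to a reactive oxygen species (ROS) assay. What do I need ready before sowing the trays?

Above all, I need a treatment that kills patches on control plants. Free SNP22 gives ROS but no obvious death, so every plant could look like a hit. The same segment does kill visibly when purified as a fusion with His-tagged maltose-binding protein (His-MBP). Stability or folding could be the reason, but that is speculation, and my preparation doesn't depend on it.

I'll run a pilot on plants carrying the control silencing vector. Each leaf will get peptide at 1, 10 and 50 µM, full-length SGP1, and an inactive peptide in the same solvent. If more peptide gives specific killing, I can screen with that.

If it doesn't, I have no reason yet to lengthen the epitope. I'll put precisely those 22 residues on His-MBP and infiltrate at 1 µM, with empty carrier from an identical purification alongside to expose damage from the preparation itself.

Provided only the fusion kills, I'll screen for loss of fusion-triggered death and then use the synthetic peptide to ask whether each hit has also lost its ROS burst.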